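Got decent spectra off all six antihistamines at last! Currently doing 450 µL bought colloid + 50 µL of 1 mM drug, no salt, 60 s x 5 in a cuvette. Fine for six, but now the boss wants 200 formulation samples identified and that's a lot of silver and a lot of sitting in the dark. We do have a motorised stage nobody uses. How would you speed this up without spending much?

I'd move to 96-well plates on that stage and scale down to 90 µL colloid plus 10 µL sample. That takes 200 samples from 90 mL of silver to 18 mL, before repeats.

1. Shorten the acquisition first. Try 1, 5 and 10 seconds on your weakest drug, and use the shortest that identifies it reliably.
2. If it is too weak, try the drug ten and a hundred times more dilute. Without salt, a cationic drug does the aggregating itself, and your 100 µM final may be past its best dose, though that depends on the drug and colloid. Otherwise, try 10 to 20 mM final NaCl or a few mM magnesium sulfate. Aggregation often boosts the signal considerably, but you must then keep the delay before reading constant.
3. Use a low-power objective and focus in the liquid, well above the bottom, since polystyrene bands near 1001 and 1602 cm⁻¹ overlap those of many antihistamines.
4. Program the well positions and fill a row or two at a time with a multichannel pipette to limit settling and evaporation.
5. Put all six standards and a blank on each plate, and match baseline-corrected, normalised spectra by correlation. Rerun doubtful matches in the cuvette.

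Try a few known formulations first, diluted to about 1 mM drug (or less if that worked better) and filtered, because excipients can suppress the signal. If plates won't fit, use 5 to 10 µL drops on a foil-covered slide and read them promptly. For tablets, also try ordinary Raman, which may identify the higher-dose ones without any silver.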